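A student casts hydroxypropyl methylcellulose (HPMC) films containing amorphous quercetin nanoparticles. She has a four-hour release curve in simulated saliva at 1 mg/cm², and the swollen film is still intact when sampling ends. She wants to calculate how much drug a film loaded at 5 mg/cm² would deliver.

Mass balance gives released = loaded − undissolved − dissolved within the gel − precipitated. Diffusion scaling omits the last term. When amorphous particles dissolve faster than drug escapes, supersaturation builds, and precipitation can consume more than the added payload. Released mass can therefore fall, perhaps by over half, so constant mass is no lower bound.

This mechanism is inferred, so measure both loadings and compare concentration × volume ÷ area. If mass falls, shorten the gel's lifetime with a matrix such as hydroxypropyl starch. Plasticizer swaps and minor additives are unlikely to help.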